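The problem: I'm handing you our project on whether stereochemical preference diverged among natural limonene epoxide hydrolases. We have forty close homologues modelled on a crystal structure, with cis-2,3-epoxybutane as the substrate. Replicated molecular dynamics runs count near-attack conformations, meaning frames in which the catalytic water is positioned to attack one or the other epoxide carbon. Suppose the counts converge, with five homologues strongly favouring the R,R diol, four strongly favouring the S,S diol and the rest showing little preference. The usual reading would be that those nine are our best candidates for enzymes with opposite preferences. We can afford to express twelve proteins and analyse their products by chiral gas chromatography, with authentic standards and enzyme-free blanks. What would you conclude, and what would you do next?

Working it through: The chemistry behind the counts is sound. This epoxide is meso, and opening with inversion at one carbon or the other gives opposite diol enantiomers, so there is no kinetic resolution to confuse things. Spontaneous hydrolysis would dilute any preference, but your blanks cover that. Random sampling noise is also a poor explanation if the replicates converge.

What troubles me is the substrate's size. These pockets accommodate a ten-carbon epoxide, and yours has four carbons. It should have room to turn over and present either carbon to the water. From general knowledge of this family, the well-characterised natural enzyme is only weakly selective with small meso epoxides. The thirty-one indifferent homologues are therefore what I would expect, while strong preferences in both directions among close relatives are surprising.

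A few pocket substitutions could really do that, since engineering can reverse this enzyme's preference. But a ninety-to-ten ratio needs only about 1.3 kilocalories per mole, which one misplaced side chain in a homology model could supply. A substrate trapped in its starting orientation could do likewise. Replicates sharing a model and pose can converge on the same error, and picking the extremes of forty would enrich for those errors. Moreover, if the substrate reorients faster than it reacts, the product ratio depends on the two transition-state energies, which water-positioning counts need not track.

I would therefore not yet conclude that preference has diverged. That claim needs measured products. The counts only have to choose which proteins to make, so what matters is whether this substrate gives the transition states much room to depart from the near-attack geometries.

It gives them little. Each epoxide carbon bears one methyl group. No bulky substituent has to squeeze past a side chain in the last stage of attack, and no aromatic ring can favour one route by conjugation. The carbons are also equally reactive outside the enzyme. I would expect preference to arise largely from which one the pocket presents to the water, and that is what you counted.

My other worries are ordinary limits of a screen. The models are of close relatives of a crystallised enzyme, and nothing reported suggests trapped poses. Mostly indifferent enzymes with a few selective ones on either side is also just what real pocket substitutions could produce. Some hits may be modelling errors, but rebuilding them would only yield more predictions, and you can afford to test every one directly.

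I would go ahead and express the five R,R and four S,S candidates, with three low-preference homologues as a baseline. Run the chiral chromatography with standards and blanks as planned, and take the size and final direction of each preference from those measurements.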